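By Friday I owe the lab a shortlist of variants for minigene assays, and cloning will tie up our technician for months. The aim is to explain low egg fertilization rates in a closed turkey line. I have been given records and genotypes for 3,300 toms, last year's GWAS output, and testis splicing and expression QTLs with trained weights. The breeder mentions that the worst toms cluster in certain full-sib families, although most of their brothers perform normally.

The constructs depend on which splicing events I pick, and those depend on the GWAS coding. A minority of poor brothers makes me suspect recessive alleles. Last year's additive scan would capture only about 2q/(1+q) of their chi-square at frequency q, so entire loci could be absent from my shortlist.

I will repeat the kinship-adjusted model with indicators for each homozygote, provided that class and the minor allele both top about 0.5%. Whichever indicator gives the lower P represents the variant, with reference-homozygote effects inverted.

Can those results go with weights trained on dosage? Approximately, yes. A carrier may missplice some transcripts yet fertilize normally, so both signals can mark one haplotype. Wherever recessive peaks win, I will therefore run S-PrediXcan and coloc.abf on the complete recessive statistics.

Picking the better test flatters significance, and the approach is little tested, so I must check inflation elsewhere in the genome. For cloning, I want a Bonferroni-significant intron cluster, PP.H4 above 0.8, and a variant that erases the peak when conditioned on. I will plot fertility and splicing by genotype before handing anything over.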